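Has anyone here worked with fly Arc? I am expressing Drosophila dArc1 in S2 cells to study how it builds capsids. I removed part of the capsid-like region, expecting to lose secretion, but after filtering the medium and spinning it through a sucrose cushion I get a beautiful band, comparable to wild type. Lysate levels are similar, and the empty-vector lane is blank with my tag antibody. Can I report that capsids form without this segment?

Not yet, because you haven't seen a capsid. Arc proteins travel in extracellular vesicles, and a vesicle holding aggregated protein could land in the same pellet as one holding a shell. The related HIV-1 Gag protein can give an excellent band without recognizable particles. Evidence for that is slim, so check dArc1 directly.

Take wild type, your deletion and empty vector to the electron microscope, using several separate transfections. Fix cells when you harvest the medium and examine thin sections inside, at and beyond the plasma membrane. Image the pellets as well, ideally by cryo-EM, since dArc1 capsids are small and may sit inside vesicles. Use wild type as your shape reference and empty vector to judge background particles.

Regular shells clearly above background would support your claim. If wild type shows shells and the mutant shows only amorphous material, the segment is needed for recognizable capsids in your setup, whether for folding or assembly. Protease protection won't decide it, as membranes shelter aggregates too. Without images, report only that the mutant is secreted in a form that pellets.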